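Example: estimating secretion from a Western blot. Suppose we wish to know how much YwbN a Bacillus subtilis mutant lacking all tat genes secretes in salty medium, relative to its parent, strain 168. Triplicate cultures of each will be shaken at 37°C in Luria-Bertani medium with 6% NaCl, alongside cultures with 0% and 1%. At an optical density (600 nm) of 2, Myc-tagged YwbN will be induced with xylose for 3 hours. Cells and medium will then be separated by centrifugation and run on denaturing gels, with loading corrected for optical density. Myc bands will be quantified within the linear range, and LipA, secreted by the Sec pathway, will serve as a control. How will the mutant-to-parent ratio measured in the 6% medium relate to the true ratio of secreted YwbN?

I first need to ask whether YwbN in the medium got there by secretion. A tat mutant could retain precursor and release it on lysis, raising the ratio, and LipA wouldn't reveal this because it is secreted anyway. But 6% NaCl is about 1 M, which B. subtilis adapts to and grows in, and these cultures reach an optical density of 2 in that medium before induction, without a sudden osmotic shock.

As a rough estimate, if the mutant's retained pool equalled the parent's secreted amount and a few percent of cells lysed, I would add only a few hundredths to the ratio. That matters for a barely visible band, but producing a substantial one would take extensive lysis or a much larger retained pool. The cell fractions will show that pool, and falling optical density or unprocessed precursor in the medium would be warning signs. Reprobing for a cytoplasmic protein would settle any doubt.

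I also wonder whether salt alters recovery, gel migration or the release of YwbN from the cell wall. It might, which would complicate comparisons between salinities, but both strains in this ratio share the same medium and processing, so those effects should largely cancel. Optical density correction and linear detection handle biomass and band intensity.

I therefore expect the measured ratio at 6% NaCl to approximate the true ratio of secreted YwbN per unit biomass, within ordinary blotting error. A substantial mature-sized band from the mutant would most likely represent real Tat-independent secretion.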